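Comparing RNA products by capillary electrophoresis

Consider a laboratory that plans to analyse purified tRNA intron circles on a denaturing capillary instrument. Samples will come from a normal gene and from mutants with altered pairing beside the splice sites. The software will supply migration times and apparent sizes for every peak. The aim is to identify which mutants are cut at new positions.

The apparent sizes are calculated from mobility, which does not locate a cut. On urea slab gels, a helix mutation slows one tagged fly intron circle without altering its junction. Whether this happens in capillaries needs checking.

Predict each circle's length, reverse transcribe normal and shifted samples, amplify with divergent primers, and align the sequenced junctions to their respective precursors. Twin peaks need individual testing before both are assigned one junction. Call a new cut only where exon bases are gained or intron bases lost.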